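Whatever sits behind a barrier may receive far less than you apply. Think of nematode larvae, whose cuticle must be partly digested to admit antibodies. For reasons still unknown, strains open at different rates, so identical treatment can make one seem to lack a protein.

Or think of two cell populations divided by a porous insert. Lipid released by one may never show up in the other, although unfiltered medium transfers it. Possibly the pores stop its carriers. Either way, an obstacle passes for biology.

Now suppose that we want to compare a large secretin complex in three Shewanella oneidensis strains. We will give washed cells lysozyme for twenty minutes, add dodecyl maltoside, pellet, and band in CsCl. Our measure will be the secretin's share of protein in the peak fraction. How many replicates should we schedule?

Before counting, notice that we treat closed cells identically and assume equal penetration. Where entry is limited, repetition just reproduces the shortfall. Our cuticle, or insert, is the outer membrane, and lysozyme must pass it. In Bacteroidetes, wall that escapes digestion seems to carry OmpA-like proteins into the final fraction. If that happens here, we will underestimate the secretin's share, most in the least permeable strain.

For Shewanella this is a suspicion, so schedule a split-sample pilot for each strain. Process half as planned. Lyse the other half in detergent, clarify, and pellet at 140,000 × g. Resuspend with 0.5 mg/mL lysozyme and 5 mM EDTA, hold for 15 minutes at 37 °C, and pellet again. If wall-binding contaminants fall, adopt that order throughout, and estimate your replicate number from its variability.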